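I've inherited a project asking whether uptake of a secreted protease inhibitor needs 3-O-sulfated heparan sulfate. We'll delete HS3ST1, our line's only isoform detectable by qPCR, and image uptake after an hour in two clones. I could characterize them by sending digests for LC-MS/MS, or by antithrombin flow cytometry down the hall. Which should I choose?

The cytometry would equate losing one recognizable subtype with losing the lot. Whenever a label depends on something only part of a population carries, the count comes up short. I remember that many astrocytes in the lateral corpus callosum lack the marker S100B, and so never enter counts based on it.

My uncounted population would be the motifs that antithrombin can't bind. If they support uptake, I'd see a clean knockout with no phenotype and abandon a correct hypothesis.

So I'll send the digests. No transcript and no antithrombin signal doesn't mean no 3-O-sulfate: roughly three-quarters of the measured amount can persist, though evidence beyond one line is lacking. I'll use about four million cells per genotype, heparin lyases I and II, and carbon-13 standards, comparing each 3-O-sulfated species, tetrasaccharides included, and their sum. Should uptake stay level, I'll write that it doesn't require HS3ST1-dependent, antithrombin-binding sites, and name what remains untested.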